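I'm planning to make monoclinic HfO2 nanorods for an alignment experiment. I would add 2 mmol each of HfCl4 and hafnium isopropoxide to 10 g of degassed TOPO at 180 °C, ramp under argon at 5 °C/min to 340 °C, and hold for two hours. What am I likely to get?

Warming reactants together allows crystals to begin before the target temperature, which is trouble when the form favoured along the way is unwanted. It defeats people seeking tetragonal hafnia, probably because early nuclei grow along one axis. They must drop the mixed solids into TOPO at 340–390 °C, obtaining dots that are slightly smaller at the upper end.

You want monoclinic rods, though, and yours are exactly the conditions that make them. Expect particles roughly 8 nm long and 3 nm wide. Add at 180 °C, keep your ramp and hold as written, then cool to about 80 °C and wash with acetone.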